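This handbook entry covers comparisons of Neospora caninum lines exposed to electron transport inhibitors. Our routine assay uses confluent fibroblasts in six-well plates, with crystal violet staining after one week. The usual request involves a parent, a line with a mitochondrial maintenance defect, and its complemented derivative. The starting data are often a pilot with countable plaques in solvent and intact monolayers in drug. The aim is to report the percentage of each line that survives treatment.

An intact monolayer may hold living parasites that grow too slowly to clear it. When treated wells look empty, extend the incubation with the drug still present.

1. Add about 500 tachyzoites per well and allow 4–5 hours without drug, so that effects on invasion do not enter the result.
2. Aspirate the medium and free parasites. Add several inhibitor concentrations or matched solvent, and leave them on. Shortening the exposure would measure recovery after washout instead.
3. Keep solvent wells on their own plates and fix them while countable, because their plaques would merge during a long run.
4. Examine spare treated plates at high magnification on days 5 and 7. Clusters of healthy vacuoles mean that survivors need longer. Leave scoring plates still, since movement can seed secondary plaques.
5. Fix one treated set when control plaques first become countable. Abundant plaques at that stage suggest resistance, whereas exclusively late plaques suggest tolerance.
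6. Fix the main treated plates together once the clusters in the spares have become plaques. This is the decisive step, because an earlier stop counts slow survivors as dead. Plan provisionally for day 12.
7. Use methanol and crystal violet, and count even small plaques under a stereomicroscope. Calculate percent survival as 100 × treated plaques / solvent plaques for each line, which corrects for plating efficiency. Record both fixation days.
8. Retest parasites from an unfixed late well. High survival with an unchanged delay argues against selection of rare mutants.
9. Run the complemented line and unrelated drugs equally long to test specificity. Rescue may be partial if mitochondrial DNA damage persists.

The day-12 figure rests on limited evidence from Toxoplasma, so confirm it with your spares. Late plaques may reflect either slow replication or quiescence followed by regrowth as the inhibitor decays.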